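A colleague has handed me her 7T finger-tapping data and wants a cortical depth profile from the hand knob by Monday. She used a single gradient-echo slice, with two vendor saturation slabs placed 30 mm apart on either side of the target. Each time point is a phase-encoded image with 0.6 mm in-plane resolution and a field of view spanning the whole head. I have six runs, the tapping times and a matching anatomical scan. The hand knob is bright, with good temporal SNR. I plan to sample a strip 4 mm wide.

Before drawing the strip, I want to be clear about what sets its width. In a line scan, the slabs would set it, and their soft edges can leave signal far beyond the displayed gap. With phase encoding off, all of that would land in the depth profile. I would then have to measure the width at successively smaller gaps, starting positive and overlapping the slabs only while the centre kept enough signal.

Her time points are all phase encoded, though, and the field of view covers the head. Whatever survives beneath the slabs is reconstructed at its own location, with nothing wrapping onto the target. My strip's width comes from the voxels I select and the image resolution. There is no reason to calibrate the gap or ask for new scans.

I'll go ahead as planned. I'll correct for motion, align the anatomy, mark the pial and white matter boundaries, and draw the 4 mm strip perpendicular to them. Then I'll fit the tapping response and average percent signal change by depth across the six runs.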